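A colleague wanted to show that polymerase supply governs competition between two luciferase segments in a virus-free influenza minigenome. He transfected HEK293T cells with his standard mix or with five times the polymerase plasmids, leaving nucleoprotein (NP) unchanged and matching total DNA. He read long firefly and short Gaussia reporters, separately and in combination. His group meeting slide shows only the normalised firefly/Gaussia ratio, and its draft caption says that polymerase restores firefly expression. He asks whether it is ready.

The slide does not yet support its caption. He has plotted R = (firefly combined / Gaussia combined) / (firefly separate / Gaussia separate), which describes balance. Surplus polymerase at fixed NP can reduce expression, hitting the long segment hardest. A shrinking separate firefly value can then lift R while the combined wells also lose signal.

He should first display all four raw readings, each divided by its standard-mix equivalent. The word "restores" is justified only if firefly has increased in the combined wells. He should also check that firefly is clear of background, since R is otherwise unreliable.

Matching DNA and including separate reporters were sound choices. He should keep both in a replicated run that adds two conditions: fivefold NP, and fivefold NP with fivefold polymerase. The second is where real recovery is most likely, even if the first does nothing. That prediction comes from just one system, so his own raw readings must decide. Low polymerase-only counts should stay in the figure if baseline wells worked and replicates agree.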